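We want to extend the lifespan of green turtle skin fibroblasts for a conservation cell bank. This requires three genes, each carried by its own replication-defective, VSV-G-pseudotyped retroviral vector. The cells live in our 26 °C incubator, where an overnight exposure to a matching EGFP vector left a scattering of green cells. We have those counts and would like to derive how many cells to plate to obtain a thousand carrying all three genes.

A hasty calculation would inflate the number, because your counts reflect infection at 26 °C, where this mammalian vector works poorly. If each vector independently reaches a fraction p, all three reach p³, so you need N = 1000/p³ cells. Doubling p therefore cuts N eightfold.

Raise p first: infect at 37 °C for 12–20 hours, change the medium, and resume growth at 26 °C. If p approaches one third, N is roughly 27,000. Evidence across species is thin, so remeasure p and confirm that warmed cells keep dividing.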